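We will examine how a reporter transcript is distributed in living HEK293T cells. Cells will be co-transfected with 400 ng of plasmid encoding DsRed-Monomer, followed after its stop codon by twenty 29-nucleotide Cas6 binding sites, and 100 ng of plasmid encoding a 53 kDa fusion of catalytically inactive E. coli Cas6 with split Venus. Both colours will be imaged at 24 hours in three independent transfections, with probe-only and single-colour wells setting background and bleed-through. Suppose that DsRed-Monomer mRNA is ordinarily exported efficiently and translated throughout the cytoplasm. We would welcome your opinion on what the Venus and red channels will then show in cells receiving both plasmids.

Twenty hairpins loaded with probe make a bulky addition, which could conceivably hinder translation. However, the roughly 600-nucleotide array lies after the stop codon, outside the path of scanning and elongating ribosomes, and inactive Cas6 will not cut off the poly(A) tail. The tag might lower protein output somewhat, but changing the picture would require near-complete repression or nuclear retention, and nothing here suggests either.

Co-transfected cells should therefore show predominantly cytoplasmic Venus fluorescence above the probe-only background, diffuse or finely granular, with dimmer nuclei. The same cells should be red throughout both cytoplasm and nucleus, because the roughly 26 kDa DsRed protein diffuses away from its mRNA and through nuclear pores.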